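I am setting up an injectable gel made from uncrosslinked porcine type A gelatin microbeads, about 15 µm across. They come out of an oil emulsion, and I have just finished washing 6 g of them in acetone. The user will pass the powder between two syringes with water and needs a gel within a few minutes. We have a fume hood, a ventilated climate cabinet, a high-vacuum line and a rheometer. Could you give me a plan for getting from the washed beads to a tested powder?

Air-dry the beads and keep them off the vacuum line. High vacuum makes them slower to take up water, even without heat. The gel forms when shear sticks hydrated bead surfaces together, so slow-wetting beads probably spend much of a short mix unable to bond, and they come out softer.

1. Spread the beads thinly, with ventilation suitable for acetone, for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity.
2. Confirm that the mass is stable and seal the powder. Do not finish with a spell under vacuum.
3. Put a 20 µL water droplet on a sample. It should vanish in about one second. A droplet that lingers for several seconds signals slow wetting, which weighing cannot reveal.
4. Load one syringe with 400 mg of beads and another with 1.6 mL of water, and expel the air. Mix at 25 °C for 100 back-and-forth cycles at one per second.
5. Measure the storage modulus immediately with parallel plates at 25 °C, 1 Hz and 0.5% strain. For beads near your size, expect on the order of a hundred pascals, rising to a few kilopascals with 200 cycles.
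6. If wetting is slow or the gel is weak, mix three samples immediately and three after 60 minutes in water. If the rest restores stiffness, hydration was limiting, so keep the rest for that batch. Give it by default to any vacuum-dried powder.

Match cycle count, trapped air and bead size throughout. Air equal to the water volume can stiffen the gel roughly tenfold, and beads two to three times wider can make it several times softer.

The evidence is limited to one porcine gelatin, and the molecular cause is unknown. Before adopting moderate vacuum, freeze-drying, desiccant storage or more humid air, check it with steps 3 and 6.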